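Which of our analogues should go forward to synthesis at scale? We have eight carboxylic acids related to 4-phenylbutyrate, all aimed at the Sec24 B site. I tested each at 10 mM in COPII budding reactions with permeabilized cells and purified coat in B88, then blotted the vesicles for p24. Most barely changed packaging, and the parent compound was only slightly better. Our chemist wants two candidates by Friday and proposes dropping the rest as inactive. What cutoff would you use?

Don't drop any yet. B88 contains about 150 mM acetate, which binds the same B-site arginines as your compounds and could make useful weak ligands look inactive. Repeat the screen in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Use chloride for the final membrane wash and coat stocks too, and balance sodium salts with NaCl. Then rank p24 inhibition, corrected for vesicle yield. The size of acetate's effect is unestablished, so also run the parent compound and vehicle in both anions at equal ionic strength.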